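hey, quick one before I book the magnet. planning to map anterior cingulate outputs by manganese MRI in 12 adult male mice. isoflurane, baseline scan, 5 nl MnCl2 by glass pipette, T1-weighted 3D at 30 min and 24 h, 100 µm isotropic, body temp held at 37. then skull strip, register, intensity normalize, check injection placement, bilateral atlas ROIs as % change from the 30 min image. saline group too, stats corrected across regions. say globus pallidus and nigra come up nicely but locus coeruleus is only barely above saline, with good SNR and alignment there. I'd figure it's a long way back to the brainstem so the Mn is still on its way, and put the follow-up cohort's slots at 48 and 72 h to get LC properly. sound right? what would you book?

The booking turns on whether manganese could still be travelling at 24 hours. Fast axonal transport carries it at roughly a few millimetres per hour, and the route from mouse cingulate to locus coeruleus is roughly seven to ten millimetres. Arrival should therefore take hours. Nigra is only a few millimetres short of that destination, so its clear enhancement makes distance a poor explanation. It also argues against a failed injection or general transport failure.

Good signal-to-noise and alignment make noise and misregistration less likely, but they do not remove dilution. The locus coeruleus is only a few voxels wide at this resolution, and much of its cortical input reaches dendrites outside the compact nucleus. Averaging both sides after a single injection could further weaken a mainly ipsilateral signal. Enhancement also reflects how much manganese a pathway delivers, so a sparse projection can remain faint after transport is complete. Leakage into the nearby fourth ventricle could affect the 30-minute reference, but the tiny injection makes this less likely, and the baseline scan would reveal it.

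Waiting longer could allow some further accumulation, but the injection site is meanwhile emptying, manganese is clearing from terminals, and transfer across synapses is continuing. A brighter locus coeruleus at 48 or 72 hours could therefore reflect indirect routes and would be weaker evidence of a cingulate output. Conversely, the existing schedule cannot show whether the signal rose earlier and was already levelling off or fading by 24 hours.

Manganese still being in transit is unlikely, and moving to late slots risks spending the cohort on a less interpretable signal. Weak or spatially diluted input is the more probable reading, although an earlier peak remains possible. Two changes are worthwhile. Book roughly 6 to 8 hours and 24 hours in place of 48 and 72, retaining the baseline and 30-minute scans. Also analyse each side separately, including the area immediately around the locus coeruleus, starting with the first cohort's images.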